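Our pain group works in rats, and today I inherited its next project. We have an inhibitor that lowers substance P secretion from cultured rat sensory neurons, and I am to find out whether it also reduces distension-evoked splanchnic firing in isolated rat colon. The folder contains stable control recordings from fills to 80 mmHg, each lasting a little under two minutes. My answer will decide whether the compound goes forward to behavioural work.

A quick answer from those fills could wrongly label a working compound as inactive. In mouse colon, firing during such short ramps has no detectable substance P component, leaving a release inhibitor nothing to remove. Prolonged distension to high pressure brings out a component of about a third. The evidence is thin even in mice, so I must establish that it holds in rats.

My first job is to set the timing. The mouse rate is 1 mL/h, but a rat colon holds more, so I will use pilot tissue to find a rate that reaches 120 mmHg in about 10 minutes, then fix it.

With atropine and nifedipine at 10 µM each to stop contractions, I will run two ramps from 0 to 40 mmHg at that rate and confirm that they agree. Keeping them gentle should limit peptide release before dosing. Separate preparations will then receive vehicle, inhibitor or an NK1 antagonist at a concentration effective on the rat receptor. Treatment will continue through a single ramp from 0 to 120 mmHg.

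At each pressure I will calculate 100 × (firing − resting firing) / (peak increase during the second reference ramp). I will compare the curves and their areas, and verify that treatment has left compliance alone.

The antagonist group determines what I can conclude. If its firing is no lower than with vehicle, I have not shown that substance P was recruited, and I cannot reject our compound.

I will also test short fills separately. Inhibition confined to the long ramp would fit a peptide mechanism, while inhibition of both would point towards transduction or excitability. To separate reduced release from receptor blockade, I can assay bath substance P with thiorphan and captopril (10 µM each) protecting it from breakdown. My report will note that 120 mmHg is beyond physiological pressure.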